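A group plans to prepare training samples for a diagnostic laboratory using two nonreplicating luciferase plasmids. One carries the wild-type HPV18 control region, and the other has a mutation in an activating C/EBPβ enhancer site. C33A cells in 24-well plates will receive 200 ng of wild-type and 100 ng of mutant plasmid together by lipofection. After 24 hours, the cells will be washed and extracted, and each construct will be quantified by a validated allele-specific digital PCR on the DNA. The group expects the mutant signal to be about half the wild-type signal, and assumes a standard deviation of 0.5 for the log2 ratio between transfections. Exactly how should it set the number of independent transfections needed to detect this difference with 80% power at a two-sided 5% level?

The first issue is whether a twofold difference is the right expectation. An activating enhancer mutation could lower luciferase expression, but digital PCR on DNA counts plasmid molecules. Since neither plasmid replicates, altered transcription should not appreciably change their abundance. The expected ratio comes from the input, 100/200 = 0.5, or −1 on the log2 scale.

Unequal delivery could disturb that ratio, but the plasmids are essentially the same size and travel in the same lipid mixture into the same cells. Plasmid left on the cell surface after washing should carry the same ratio, so it does not undermine these training samples. Unequal detection or cross-reaction between alleles is addressed by the assay validation. The group's expectation therefore stands.

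Both measurements come from one extract, so each independent transfection supplies one log2 ratio of mutant to wild type. The appropriate analysis is a one-sample t test of those ratios against zero. The stated standard deviation already describes the ratio and needs no further adjustment for pairing. Repeat PCR measurements of an extract do not add to the sample size.

The standardized effect is 1/0.5 = 2. A normal approximation gives n = (1.96 + 0.84)²/2² = 1.96, suggesting two transfections, but this is too optimistic when the variance must be estimated from so few observations. The exact calculation uses the noncentral t distribution, with n − 1 degrees of freedom and noncentrality 2√n, and takes the smallest n reaching 80% power.

For four transfections, the noncentrality is 2 × √4 = 4 and the critical value is 3.182, so power is the probability that |t| exceeds 3.182 on three degrees of freedom, about 75%. For five, the noncentrality is 2 × √5 = 4.47 and the critical value is 2.776 on four degrees of freedom, giving about 91%.

The group should use five independent transfections, each from a separately prepared mixture, and expect a mean log2 ratio near −1, reflecting the DNA input. Confidence in that number is high, provided the assumed standard deviation of 0.5 and approximate normality hold.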